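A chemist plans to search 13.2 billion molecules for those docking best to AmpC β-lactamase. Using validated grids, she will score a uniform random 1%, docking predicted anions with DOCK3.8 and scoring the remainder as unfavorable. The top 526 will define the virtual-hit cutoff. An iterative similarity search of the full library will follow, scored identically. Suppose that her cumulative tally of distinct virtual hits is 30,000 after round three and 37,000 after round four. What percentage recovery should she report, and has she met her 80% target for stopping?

The direct calculation scales the sample up a hundredfold. If 526 of 132 million randomly chosen molecules meet the cutoff, the full library should hold about 52,600 virtual hits. Recovery is then 30,000/52,600, or 57%, after round three, and 37,000/52,600, or 70%, after round four.

That reading could fail if the sample misrepresented such an extreme tail, only about four molecules per million. For her to have reached 80% already, the true total would have to be 46,250 or fewer, at least 12% below the estimate.

In a uniform random sample, however, precision depends on the number of tail molecules counted, however rare they are. A count of 526 has a relative standard error of about 1/√526, or 4.4%. This gives a rough 95% interval of 48,000 to 57,000 total hits, corresponding to 65–77% recovery. Reaching 80% would take a sampling error of nearly three standard errors in the right direction, which is very unlikely. The sample and search also share the same cutoff and scoring rules, including the treatment of non-anions, so the numerator and denominator describe the same population.

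The direct calculation holds. **She should report about 70% recovery, and she has not met her target.** She needs about 42,100 distinct hits, or roughly 5,100 more. Since round four added 7,000 and returns usually diminish, one or two further rounds will probably be enough.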